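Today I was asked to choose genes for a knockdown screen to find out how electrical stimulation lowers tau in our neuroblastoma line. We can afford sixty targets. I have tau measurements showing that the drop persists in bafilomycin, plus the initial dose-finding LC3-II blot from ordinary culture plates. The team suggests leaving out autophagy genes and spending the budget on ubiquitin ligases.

A hurried gene list could omit the very pathway we are looking for. Dropping autophagy assumes that bafilomycin kept working while current flowed, and our dose-finding plates never received any. Stimulation can wipe out most of the drug's LC3-II signal. That finding has little independent support and no established mechanism, but checking costs far less than a misdirected screen.

Before ordering, I need replicated sets of four tau-expressing dishes: vehicle sham (A), drug sham (B), vehicle stimulated (C) and drug stimulated (D). Bafilomycin stays on for six hours, with stimulation filling the final two. I will collect them all at switch-off, before markers have a chance to return.

With loading-corrected LC3-II, B must exceed A. Then I compute (D − C)/(B − A).

If that is convincingly close to one and tau still drops, I can give autophagy lower priority. If it falls short by much more than experimental noise, ATG7 and other core autophagy genes stay in. That outcome would not prove autophagy responsible, but it would remove our grounds for excluding it.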